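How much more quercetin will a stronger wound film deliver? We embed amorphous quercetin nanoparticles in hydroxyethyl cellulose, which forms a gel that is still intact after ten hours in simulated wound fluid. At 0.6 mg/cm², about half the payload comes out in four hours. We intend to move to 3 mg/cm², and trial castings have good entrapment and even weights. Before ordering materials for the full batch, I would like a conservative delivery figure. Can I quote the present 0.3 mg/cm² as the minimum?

No, because the stronger film could deliver fewer milligrams than the weaker one. Amorphous particles can dissolve faster than a poorly soluble drug escapes a lasting gel. Adding more raises supersaturation, and the drug may then precipitate inside the dressing. If that happens, expect only a few percent to emerge, possibly halving your delivered mass.

Hold the order and run your trial castings beside the 0.6 mg/cm² film. Time complete disintegration, and plot both release curves as percent and as mg/cm². Make sure total dose divided by fluid volume is well below measured solubility, so that a saturated bath cannot mislead you. If the stronger film plateaus early or yields less mass, assay the leftover gel and look for crystals by X-ray diffraction.

The first remedy is a matrix that breaks up sooner, such as hydroxypropyl starch, provided it suits your wear time. Swapping plasticizers or blending in a little second polymer is unlikely to rescue it.

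The evidence is narrow and the mechanism inferred, so test intermediate loadings to see whether and where your material fails.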